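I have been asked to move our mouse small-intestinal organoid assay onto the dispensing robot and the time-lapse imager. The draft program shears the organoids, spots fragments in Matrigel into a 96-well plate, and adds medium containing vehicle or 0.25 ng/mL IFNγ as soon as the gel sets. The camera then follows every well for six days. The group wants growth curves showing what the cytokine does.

The first dispense worries me most. A robot injures tissue just as a hand pipette does, and freshly torn fragments establish less well in IFNγ, even at this dose. My curves of total area would start from fewer survivors, and I would mistake that for slow growth. Normalizing to vehicle won't help, since the loss requires injury and cytokine together.

I'll split the program. The first dispense will be plain growth medium everywhere. Ninety minutes is the shortest recovery known to work, so I'll schedule 24 hours, timed from each plate's shearing. The imager will then count established organoids, and the robot will dose.

I also need to shorten the treatment, because five days can reduce Lgr5-positive stem cells. I'll dose on day 1, refresh on day 3 and remove the cytokine on day 5, although four days isn't proven harmless. On day 6 I'll export number and individual area separately.

My pilot plate will include immediate and delayed dosing, each with vehicle. If the delayed wells also lose organoids, I'll wait longer or use less IFNγ.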